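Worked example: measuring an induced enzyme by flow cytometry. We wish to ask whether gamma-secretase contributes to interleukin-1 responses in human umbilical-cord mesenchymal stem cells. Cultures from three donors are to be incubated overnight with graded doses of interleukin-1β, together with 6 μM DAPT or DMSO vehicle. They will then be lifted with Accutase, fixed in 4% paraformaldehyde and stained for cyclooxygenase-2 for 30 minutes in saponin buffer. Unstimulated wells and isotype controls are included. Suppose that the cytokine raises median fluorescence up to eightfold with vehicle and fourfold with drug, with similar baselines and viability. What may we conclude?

Let's follow cyclooxygenase-2 from synthesis to signal. Interleukin-1β induces it, and it lodges in the endoplasmic reticulum and nuclear envelope. Its prostaglandin products leave the cell, but the enzyme stays, so we need no secretion block. Accutase acts at the surface, paraformaldehyde fixes the enzyme in place, and saponin admits the antibody.

Could we lose some along the way? The protein turns over, and lifting or staining may be incomplete, but both arms receive the same brief handling. To halve the response, losses would have to be large and specific to drug-treated cells. Similar baselines and viability, with a clear eightfold induction, make that unlikely.

Next we ask whether DAPT could be acting elsewhere. At 6 μM it is within the usual range for blocking gamma-secretase in cells, and it is fairly selective. Another target would have to account for about half the induced signal while leaving baseline and survival untouched. That is possible with any single inhibitor, but much less likely than the intended action.

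We can conclude that DAPT roughly halves the stimulated cyclooxygenase-2 signal, or cuts the rise above baseline from seven units to three, supporting a partial contribution of gamma-secretase to this interleukin-1 response. A structurally unrelated inhibitor or presenilin knockdown would strengthen that attribution. We have not identified the substrate, since both Notch and the interleukin-1 receptor are candidates, and we have measured enzyme abundance rather than prostaglandin output.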